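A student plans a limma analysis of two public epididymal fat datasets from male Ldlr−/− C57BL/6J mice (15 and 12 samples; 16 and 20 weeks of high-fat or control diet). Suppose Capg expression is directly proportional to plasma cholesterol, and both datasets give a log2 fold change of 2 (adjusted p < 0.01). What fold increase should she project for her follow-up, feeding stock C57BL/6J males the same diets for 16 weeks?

A log2 fold change of 2 is a fourfold increase. If Capg expression is directly proportional to plasma cholesterol, the diet must have raised cholesterol about fourfold in these mice. That is plausible for Ldlr knockouts, which might go from roughly 250 mg/dl on a control diet to roughly 1,000 mg/dl on a high-fat diet.

Does that ratio carry over to stock C57BL/6J mice? It would if their cholesterol rose by the same factor, but they have working LDL receptors and clear LDL and remnant particles efficiently. Although they become obese on high-fat diets, their cholesterol typically rises only from roughly 80–110 mg/dl to roughly 150–220 mg/dl, depending on the diet's composition. Under the stated proportionality, Capg will follow that smaller ratio.

Agreement between the two datasets does not help with this extrapolation, because both share the knockout. The small adjusted p values support the effect in that background, and matching the 16-week feeding period will not reproduce the missing receptor. A follow-up sized to detect a fourfold change could therefore be underpowered.

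She should plan her group sizes around the low end of the likely response and measure plasma cholesterol alongside Capg, or use Ldlr knockouts if she wants to replicate the original effect. For stock males, she should project an increase of roughly 1.5- to 2-fold, corresponding to a log2 fold change of about 0.6 to 1.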